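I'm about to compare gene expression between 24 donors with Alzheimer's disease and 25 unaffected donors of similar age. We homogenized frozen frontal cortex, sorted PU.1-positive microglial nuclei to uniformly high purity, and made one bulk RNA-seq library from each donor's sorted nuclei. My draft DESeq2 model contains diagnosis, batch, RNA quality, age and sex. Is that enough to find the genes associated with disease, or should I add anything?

Expression in whole cortex reflects a mixture of cell types, and a marker score tracks one of them reliably only if its markers vary together. That is why mixed tissue calls for checking marker correlations and stability, and usually for dropping BRETIGEA's oligodendrocyte progenitor score.

Your libraries come from uniformly pure microglial nuclei, so there is no mixture of major cell types to estimate and no score to vet. Give DESeq2 the raw counts, fit `~ batch + RNA_quality + age + sex + diagnosis` as drafted, and control the false discovery rate as usual.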